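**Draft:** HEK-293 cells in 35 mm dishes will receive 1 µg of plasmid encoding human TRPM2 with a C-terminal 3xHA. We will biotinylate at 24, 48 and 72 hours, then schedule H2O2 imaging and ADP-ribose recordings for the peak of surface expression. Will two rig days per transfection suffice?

**Comments:** This schedule uses a fusion's abundance to predict its activity. An appendage near a functional surface can hinder it while leaving abundance intact. Tags can, for instance, weaken a truncated protein's grip on DNA, probably by masking a remaining contact site.

Here the repeats probably disturb the NUDT9H gating domain. Triple-HA TRPM2 reaches the surface, but its H2O2 response nearly vanishes and its currents fall steeply, so rig days would be wasted at any time point. Before booking:

1. Insert a stop immediately after the first HA copy, which largely restores function.
2. Check that one copy is detectable after biotinylation, loading more protein if necessary.
3. Compare it with untagged and mock controls, using H2O2 and, at matched pipette calcium, 0.2 and 0.6 mM ADP-ribose. Estimate rig days from this pilot.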